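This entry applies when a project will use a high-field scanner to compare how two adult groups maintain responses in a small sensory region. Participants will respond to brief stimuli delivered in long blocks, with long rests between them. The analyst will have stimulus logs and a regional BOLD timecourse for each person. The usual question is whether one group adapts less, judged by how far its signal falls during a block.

The fall alone cannot answer that question. In a linear model, the undershoots following successive stimuli accumulate, and weaker ones yield a higher plateau with almost the same onset and no adaptation. This arithmetic is the same at any field strength.

1. Keep the rest periods in each epoch, since the post-block signal is one of the outcomes. Calculate percent change as 100 × (signal − baseline) / baseline, using the mean at −4, −2 and 0 s from block onset as baseline.

2. Measure the transient, sustained and offset responses separately, because one whole-block coefficient can hide differences among them. For 20-s blocks and rests, one workable choice is 4–6 s, 12–20 s and 26–30 s after onset.

3. Confirm the windows with both groups pooled, so that the group difference does not steer your choice.

4. Compare the groups in each window using confidence intervals. A wide interval that includes zero does not establish similarity.

5. If offsets differ, try the sustained comparison again in offset-matched subgroups, treating it as a probe rather than a guaranteed correction. Unequal offsets settle nothing alone, since they can occur without a sustained gap, and a gap can outlast matching.

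6. If the gap shrinks, measure widely spaced single events and test whether their summed undershoot differences predict it. Leaving this until now avoids unnecessary scans.

7. Consider simulating your schedule, because timing matters: the modeled gap almost disappears with five stimuli and 10-s rests. Use 1.0 for 1 s followed by 3 s at −0.20 or −0.14, convolved with a single-gamma filter peaking at 5 s and then with the logged train. This shows whether a gap could arise, without apportioning a real one.

8. Report all three windows. Withhold an adaptation claim unless transients are comparable and the gap is present with comparable or matched offsets.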